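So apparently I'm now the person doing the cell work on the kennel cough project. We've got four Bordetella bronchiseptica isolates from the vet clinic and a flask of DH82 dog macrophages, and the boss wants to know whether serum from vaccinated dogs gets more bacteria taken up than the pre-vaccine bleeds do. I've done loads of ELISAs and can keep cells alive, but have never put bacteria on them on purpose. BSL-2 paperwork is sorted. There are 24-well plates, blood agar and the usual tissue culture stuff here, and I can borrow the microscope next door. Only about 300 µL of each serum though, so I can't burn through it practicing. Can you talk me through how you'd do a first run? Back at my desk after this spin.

I'd run a gentamicin protection assay, practicing with one isolate and no dog serum. First test each isolate's full inoculum without cells (0.25, 0.5, 1 and 2 mg/mL gentamicin, 30 minutes), wash and plate everything. Use the lowest dose that reliably leaves no colonies, as survivors look like uptake.

- Seed 2 × 10^5 cells per well overnight, antibiotic-free.
- Heat-inactivate paired sera (56 °C, 30 minutes) to remove complement activity.
- Per well, incubate 2 × 10^6 bacteria with 5 µL serum in 50 µL (37 °C, 30 minutes). Triplicates across four isolates use 60 µL. Include no-serum controls.
- Add to cells in 450 µL medium and incubate for an hour. Don't spin, as forced contact speeds cell damage, letting gentamicin in.
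- Wash, then add gentamicin for 30 minutes (you may need about 1 mg/mL).
- Check the monolayers survived (ideally by LDH release), wash three times, lyse in 0.1% Triton X-100 and plate neat and diluted alongside the inoculum.

Count at 48 hours, comparing each dog's bleeds within one plate.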